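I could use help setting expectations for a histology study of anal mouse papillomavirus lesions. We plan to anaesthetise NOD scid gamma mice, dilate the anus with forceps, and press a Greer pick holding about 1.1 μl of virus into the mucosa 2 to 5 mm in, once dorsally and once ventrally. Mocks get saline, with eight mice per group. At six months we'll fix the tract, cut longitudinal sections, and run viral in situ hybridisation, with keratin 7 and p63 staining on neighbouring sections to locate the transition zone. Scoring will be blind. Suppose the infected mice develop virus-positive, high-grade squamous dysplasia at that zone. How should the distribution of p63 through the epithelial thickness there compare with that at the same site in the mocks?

The p63 you will stain is made in basal keratinocytes, stays in their nuclei, and normally disappears as their descendants move upwards and differentiate. Papillomavirus delays that differentiation, and high-grade dysplasia consists of immature, basal-like cells occupying much of the epithelium. Those cells carry p63 into layers that would normally have lost it. Fixation holds the protein in place, and uneven antigen retrieval would mainly alter intensity rather than shift staining between layers.

The pick does inoculate only small patches, so lesion position could partly reflect where you pressed. That would matter for a claim that the transition zone is the most susceptible tissue, but it does not affect the p63 pattern within a lesion already there. Wound repair can also expand p63, but a tiny puncture should have healed long before six months, and your saline mocks control for it.

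Sectioning is the other place where the signal could mislead. An oblique cut can make a basal layer look several cells thick, and the narrow transition zone can normally have several p63-positive layers beneath its keratin 7-positive surface cells. To obscure the comparison, however, these effects would have to mimic a thickened, atypical epithelium throughout the mocks. That is unlikely in well-oriented longitudinal sections, with keratin 7 locating the same site and neighbouring hybridisation identifying the lesion.

Expect p63-positive nuclei to extend well into the middle and upper layers of the dysplastic epithelium, often through nearly its full thickness, although any maturing surface cells may remain negative. In mocks, p63 should be concentrated in the basal and lower suprabasal layers, with a largely negative surface. Scoring the fraction of epithelial height occupied by positive nuclei will capture this better than staining intensity.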